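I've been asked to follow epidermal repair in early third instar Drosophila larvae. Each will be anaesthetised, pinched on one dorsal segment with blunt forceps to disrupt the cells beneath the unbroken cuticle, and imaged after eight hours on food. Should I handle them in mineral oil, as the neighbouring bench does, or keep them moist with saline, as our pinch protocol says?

Wounding a pressurised animal makes me pause, because its contents can be forced through whatever exit I create. Larvae of this age regularly expel gut and fat body when needled in PBS. That is why punctures are made under mineral oil, followed by ten minutes in the oil on ice.

But organs need a way out, and my pinch provides none. The gap is in the cell layer, and the cuticle over it still encloses the animal. Oil would have no extrusion to prevent, and it has no established benefit for this kind of wound.

I'll keep to our protocol: moisten with saline, pinch, return to food and image at eight hours.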